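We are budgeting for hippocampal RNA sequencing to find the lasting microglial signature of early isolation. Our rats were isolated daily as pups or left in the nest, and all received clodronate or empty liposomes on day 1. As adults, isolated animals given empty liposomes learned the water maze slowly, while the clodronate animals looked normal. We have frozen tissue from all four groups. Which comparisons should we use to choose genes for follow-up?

The standard choice is to select genes that change with isolation in vehicle animals and normalize with clodronate, but that could give you the signature of isolation plus an injection of liposomes. Newborn microglia take up empty liposomes and can be altered by them. Depletion would remove the response to both insults, so even your maze deficit might depend on the procedure. That possibility has not been demonstrated, but check it before committing the budget.

First, raise isolated and nest-reared pups under each of four treatments: no injection, saline, empty liposomes and clodronate.

Next, estimate isolated minus nest-reared maze performance by treatment and sex, and put confidence intervals on the differences between those estimates. Saline against no injection reveals the procedure's contribution, and empty liposomes against saline reveals the vehicle's.

Then apply the same contrasts to expression. Prioritize genes whose isolation effect is similar across all three controls and shrinks with clodronate.

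If you can only sequence existing tissue, label the hits as isolation effects in liposome-injected rats, and state that they may require that exposure.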